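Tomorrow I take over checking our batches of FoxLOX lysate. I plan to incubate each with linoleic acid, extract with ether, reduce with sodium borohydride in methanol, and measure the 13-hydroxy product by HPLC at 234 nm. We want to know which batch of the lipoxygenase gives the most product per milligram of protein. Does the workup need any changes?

FoxLOX and methanol together make me pause, because extracts from its reaction with α-linolenic acid contain a 1:1 pair of 9-methoxy-16-hydroxy trienes after handling in that solvent. For those extracts I would compare a fresh, methanol-free portion with portions held in methanol and dry acetonitrile before choosing how to store them.

My substrate is linoleic acid, though. From that, FoxLOX makes mainly the 13-hydroperoxide, with no triene absorption. Methanol is suitable for an ordinary hydroperoxy fatty acid and for the alcohol I get by reducing it. Whatever causes the methoxy pair, it gives me no reason to add a solvent comparison here.

What matters is treating the batches alike. I'll match substrate concentration, temperature and time, and stop the reactions while product is still rising linearly. I'll quantify the reduced product against a 13-hydroxyoctadecadienoic acid standard, subtract a blank without enzyme, and divide by the protein added. The borohydride reduction stays in methanol, as planned.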